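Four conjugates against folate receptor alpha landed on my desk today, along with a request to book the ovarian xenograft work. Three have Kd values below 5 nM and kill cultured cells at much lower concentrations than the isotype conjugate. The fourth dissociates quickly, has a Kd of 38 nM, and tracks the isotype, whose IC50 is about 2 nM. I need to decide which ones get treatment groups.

These curves arise from two routes to cell death: uptake through the receptor, and background exposure through pinocytosis or free payload. At the isotype's IC50, my fourth candidate has an occupancy of C/(C + Kd) = 2/(2 + 38), or 5%, ignoring avidity. The cells die before it can show specificity. It could still be my best drug, because tighter binders tend to stall around tumor vessels and clear faster through the receptor.

So I will book all four, provided they are sound conjugates, internalize, and bind cells specifically when titrated well above Kd. I will add an isotype group and match molar dose and drug loading. Then I will step down about threefold until the groups diverge, allowing six to seven weeks for regrowth. Lasting low-dose control and tolerability will settle the choice.

Support for a moderate-affinity advantage is thin, so I will check the mechanism with human IgG staining of tumors at 24–72 hours and at least three weeks of blood levels.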